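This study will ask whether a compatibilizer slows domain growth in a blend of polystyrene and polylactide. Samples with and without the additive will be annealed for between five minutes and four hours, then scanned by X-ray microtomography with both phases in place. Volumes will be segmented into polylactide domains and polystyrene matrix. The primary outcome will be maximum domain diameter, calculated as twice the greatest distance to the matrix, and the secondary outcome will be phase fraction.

Before groups are compared, the coarsest volumes from each will be screened for polystyrene islands within domains. Candidates will be followed through neighbouring slices to exclude continuous ligaments. This screening is needed because correctly segmented islands act as boundaries. A central inclusion of diameter d changes the reading for a spherical domain of diameter D to (D − d)/2, which could imitate successful compatibilization.

If no islands are found, automated diameters will be retained. Otherwise, affected domains will be remeasured, a step required whether inclusions account for all of a group difference or only some. Manual diameters will span the outer walls and be reported separately as estimates, with inclusion-free volumes as controls.

An automated correction will also be attempted. In copied masks, islands fully enclosed in 3D will be reassigned to polylactide, and all groups and times will be reprocessed identically. Because islands cut by the volume boundary remain unfilled, acceptance will depend on agreement with manual measurements. Phase fractions will use the original masks.

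The additive will be credited with slowing growth only if the difference survives these checks.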